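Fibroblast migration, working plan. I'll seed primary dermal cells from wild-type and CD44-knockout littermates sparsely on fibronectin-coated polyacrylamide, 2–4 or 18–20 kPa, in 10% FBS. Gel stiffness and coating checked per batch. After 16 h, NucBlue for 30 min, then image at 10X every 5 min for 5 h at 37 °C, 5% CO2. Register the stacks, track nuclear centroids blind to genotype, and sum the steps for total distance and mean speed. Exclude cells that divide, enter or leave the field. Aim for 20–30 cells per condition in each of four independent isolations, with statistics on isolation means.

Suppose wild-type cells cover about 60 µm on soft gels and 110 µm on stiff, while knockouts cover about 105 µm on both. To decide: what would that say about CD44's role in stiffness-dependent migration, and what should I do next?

This would show that CD44 is needed for nuclear movement to slow on soft gels, but would not yet show that knockouts migrate equally well on both. Next I should reanalyse the same tracks for net displacement and persistence.

Over 60 intervals, 105 µm is only 1.75 µm per step, a small fraction of a nuclear diameter. A cell that keeps changing its leading edge, rocking its nucleus back and forth, could accumulate that without leaving its spot. Registration removes stage drift but leaves this motion in. Since CD44 contributes to adhesion and polarity, I cannot assume that both genotypes reverse direction equally often.

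I'll plot tracks from a common origin and calculate net displacement, displacement divided by path length, and mean squared displacement against lag. I'll then test the genotype-by-stiffness interaction on isolation means.

If knockouts get as far on both gels as wild-type cells do on stiff ones, CD44 restrains migration on soft matrix, and a rescue experiment follows. If they stay near their origins, CD44 instead supports persistent, productive movement.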